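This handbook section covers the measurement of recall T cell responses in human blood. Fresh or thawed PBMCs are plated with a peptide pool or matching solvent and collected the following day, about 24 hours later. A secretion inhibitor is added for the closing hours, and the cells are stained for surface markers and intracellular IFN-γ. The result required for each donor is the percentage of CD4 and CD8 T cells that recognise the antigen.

The next-day harvest determines how these samples must be gated. It allows IFN-γ from peptide-specific cells to activate MAIT, γδ and NK cells, which can end up as the majority of IFN-γ+ events.

1. Shorten stimulation to about eight hours where possible, because production is then largely confined to conventional T cells. Otherwise, treat steps 2 to 4 as mandatory.

2. Gate live, single CD3+ lymphocytes. This keeps NK cells out.

3. Gate out TCRγδ+ events, because γδ cells carry CD3 and some carry CD8.

4. Gate out MAIT cells as Vα7.2+CD161-high or MR1/5-OP-RU tetramer-positive. Most are CD8+, so they can inflate a small CD8 response severalfold. When using antibodies, require both markers, since each also occurs on conventional cells. Removing the rarer Vα24-Jα18+ invariant NKT cells is optional.

5. Draw CD4 and CD8 gates on the remainder, followed by IFN-γ. Do not substitute a CD69 gate for the exclusions, because activated bystanders pass it.

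6. For each subset, calculate 100 × IFN-γ+ cells ÷ conventional parent cells, then subtract the matching solvent percentage. This corrects spontaneous background only. Bystander activation depends on the peptide response, so the solvent well cannot measure it.

7. Compare MAIT frequencies in peptide and solvent wells. A drop with peptide suggests that downregulated markers are letting cells into the conventional gates.

8. Backgate all IFN-γ+ events by lineage and tabulate results with and without exclusions, because the contribution differs between donors.

9. If doubt remains, add blocking anti-CD119 at 10 μg/ml before stimulation, with an isotype control in parallel. Blocking this IFN-γ receptor chain should reduce bystander production while sparing conventional responses.

This guidance rests on spike responses after vaccination. Other antigens probably behave similarly, but the magnitude and exact onset are uncertain. Pilot each new pool at eight and 24 hours in several donors.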